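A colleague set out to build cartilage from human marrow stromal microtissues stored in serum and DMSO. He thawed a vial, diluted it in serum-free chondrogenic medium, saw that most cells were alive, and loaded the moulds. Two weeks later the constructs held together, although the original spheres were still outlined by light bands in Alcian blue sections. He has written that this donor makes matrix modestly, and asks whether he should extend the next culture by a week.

Change the thaw before blaming the donor or extending the culture. His dilution removed nearly all the protein along with the DMSO. That can kill cells on the outside of each microtissue, presumably through a sudden drop in oncotic pressure, which is the osmotic pressure proteins supply. The casualties appear to stay embedded exactly where neighbours must join. The light bands fit this explanation: they lack glycosaminoglycan, and he should not rely on remodelling to fill them.

Seeing mostly live cells does not exclude this. If cells are evenly distributed, the share in a surface layer is 1 − (1 − t/R)³, where t is its thickness and R is the radius. The outer 10 µm of a 500 µm sphere holds only about an eighth of them.

He should start again with another vial and warm solutions:

1. Thaw at 37 °C and wash the 1 mL contents in 10 mL of DMSO-free medium with 90% serum. This is the essential change, because the DMSO leaves while protein remains high.
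2. Move the microtissues to 50% serum for five minutes.
3. Move them to 10% serum for five more.
4. Wash and resuspend them in serum-free chondrogenic medium.
5. Fuse them at 2% oxygen, choosing five-day over ten-day microtissues if available.

His record omits the oxygen level, which matters because 20% can also leave light joints.

This diagnosis rests on preliminary laboratory evidence, and extra washes might help simply by changing how DMSO leaves. He should run the old and new procedures beside never-frozen tissue of the same donor and age, at the same oxygen. Confocal live/dead images, with an ethanol-killed control, will locate any death. After fourteen days he should examine the interfaces and quantify the Alcian blue-positive fraction. Resazurin alone would mislead, since thawing can depress it in living tissue. Even well-handled stromal constructs may stay slightly paler than fresh ones.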